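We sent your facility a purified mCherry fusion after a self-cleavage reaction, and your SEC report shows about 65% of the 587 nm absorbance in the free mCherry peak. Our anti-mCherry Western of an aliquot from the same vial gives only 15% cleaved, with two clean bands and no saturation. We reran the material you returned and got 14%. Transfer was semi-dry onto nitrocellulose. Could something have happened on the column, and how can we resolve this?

The Western is probably undercounting free mCherry, and the column is unlikely to have caused cleavage. Cleavage is irreversible, so if the returned material had been through the column and included both peaks, your 14% rules that out. If it was uninjected leftover, it only shows that the blot is reproducible.

Free mCherry can give far less blot signal per molecule than its fusion, enough to explain your gap, even with clean, unsaturated bands. Poor transfer or retention may be why, but the cause is uncertain. Absorbance at 587 nm counts mature chromophore in both forms about equally. SEC could still overestimate cleavage if the fusion aggregated and was lost on the filter or column, or if it elutes with free mCherry.

The quickest test is to run the original vial and both peak fractions on SDS-PAGE without heating, image the red fluorescence in the gel, then stain with Coomassie, dividing band intensities by molecular weight. Avoid boiling, which destroys fluorescence and partly splits mCherry. You can also blot for the fusion's other half.

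About 65% in the original sample points to the blot. Use the gel assay from then on, or calibrate by blotting both peak fractions, matched by 587 nm absorbance, on one membrane. Their signal ratio, free over fusion, is k, and the cleaved fraction is free/(free + k × fusion). A shorter transfer to 0.2 µm PVDF with a backing membrane may help, but still needs calibrating. About 15% points to SEC, so look for fusion in the free mCherry fraction and ask us to compare recovered with injected 587 nm absorbance.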